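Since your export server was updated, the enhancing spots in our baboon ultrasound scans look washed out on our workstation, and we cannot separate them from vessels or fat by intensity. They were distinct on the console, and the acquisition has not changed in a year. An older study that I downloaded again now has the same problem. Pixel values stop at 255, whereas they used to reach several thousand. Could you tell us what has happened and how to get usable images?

The export is almost certainly converting your images to 8-bit, which allows only values from 0 to 255. MR images normally hold 12 or 16 bits, so enhancement, vessels and fat are now being clipped or squeezed into nearly the same brightness. The older study coming back with the same fault points to the updated export, and the originals are very probably intact. Adjusting the window on these copies cannot recover the lost values, so you need a fresh export.

Download one study as original or unmodified DICOM, either uncompressed or losslessly compressed, with any option to apply windowing turned off. Avoid web, preview and secondary capture formats. I can't inspect or change the server from here, so if there is no such option, ask its administrator to restore native bit depth and check whether your workstation's profile now defaults to rendered images or baseline JPEG. Sending the old and new downloads of the same series will help.

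Check that test study before fetching the rest. In the DICOM header, Bits Allocated should be 16 and Bits Stored usually 12 or 16, and a region over an enhancing spot should match the console's value. It is also worth opening a current download in Fiji or 3D Slicer before it reaches your workstation software. If values reach the thousands there, the conversion is happening on import, and the workstation's settings need changing instead.

In the meantime, have the scanner operator export DICOM directly from the console to a drive, or send it straight to your workstation. Ask soon, because consoles clear older studies as they fill. This matters most for scans acquired since the update, in case the server also converts them on arrival. Keep your pre-update downloads from being overwritten, replace everything downloaded since, and repeat any measurements made on those copies. You shouldn't need to rescan the baboons.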